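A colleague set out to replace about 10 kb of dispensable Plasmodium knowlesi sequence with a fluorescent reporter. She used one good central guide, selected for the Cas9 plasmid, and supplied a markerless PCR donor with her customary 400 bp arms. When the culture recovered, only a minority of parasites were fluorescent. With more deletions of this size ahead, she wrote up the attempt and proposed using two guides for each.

The donor deserves attention first. In this parasite, the edited fraction tolerates kilobases between cut and homology fairly well, provided the arms are long. Her customary arms suit edits beside a cut, but at 5 kb, doubling them can roughly quadruple the edited fraction, to about half. She should retain the central guide, rebuild with arms of at least 800 bp, and plan to genotype 8 to 12 clones. Evidence is sparse and does not extend beyond 5 kb, so she should count fluorescent parasites after recovery before deciding on another guide.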